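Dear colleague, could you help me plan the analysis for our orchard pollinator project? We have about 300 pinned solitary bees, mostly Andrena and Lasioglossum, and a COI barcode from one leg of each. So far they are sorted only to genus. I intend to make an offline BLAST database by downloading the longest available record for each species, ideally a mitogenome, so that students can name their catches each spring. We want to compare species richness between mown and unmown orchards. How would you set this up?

The most valuable change is to verify the references before students use them. If your only record for a species is misnamed, it gives the wrong bee a perfect match and may leave the right bee unassigned. Length does not prevent this. Among ticks, the complete mitogenome JN248424.2 is filed under Ixodes ricinus while its 16S segment matches I. acuminatus. That tells us nothing about error rates in bees, so check your own set as follows.

1. Start from the regional bee checklist, add synonyms, and flag species with no sequence covering your barcode. BLAST cannot warn you about an alternative it does not hold.

2. Obtain several records per species from independent sources, preferably with expertly identified vouchers. Barcode identified pinned specimens to cover the gaps.

3. Extract your exact COI segment from every record, however long, and align it with your own sequences. Infer a maximum-likelihood tree with bootstrap support. Spend your effort here, checking that each reference falls among independently identified bees of the same name.

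4. Quarantine references that join another species or sit far from their own. Some may prove to be real lineages. Among verified records, divide differing sites by compared sites for each pair, so that 6 differences over 600 sites would give 1%. Choose cutoffs between the within-species and between-species distances. Where these overlap, a cutoff cannot separate the species.

5. Check each bee against all records bearing its best hit's name. If only one is close, doubt that record.

6. Confirm assignments with a key and a second marker whose references you have checked in the same way. Use a nuclear marker where species share mitochondria. When results conflict, examine the reference as well as possible contamination, and keep the bee under a provisional name.

Before calculating richness, run reliably identified bees that were excluded from the database through it and confirm that they receive the right names.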